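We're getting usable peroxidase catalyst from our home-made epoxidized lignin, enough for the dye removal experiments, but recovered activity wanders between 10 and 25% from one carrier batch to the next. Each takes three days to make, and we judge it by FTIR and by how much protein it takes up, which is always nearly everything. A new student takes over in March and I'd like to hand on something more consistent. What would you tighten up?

I'd first change how you judge the carrier. Lignin adsorbs protein with or without epoxides, so near-complete uptake says little, and FTIR is too blunt to quantify them. Variation in epoxide content and exposed hydrophobic surface is the likeliest source of your spread, since sparsely modified batches probably leave more bare lignin to inactivate the enzyme.

1. Reserve one large, well-mixed lot of lignin, and fix reagent ratios, temperature, base addition and time.
2. Wash to neutral pH and constant conductivity, then standardise drying and sieve fraction, since both affect accessible surface.
3. Titrate epoxides on every batch, for example with HCl in acetone, using unmodified lignin as the blank. I'd aim for the high end of your range, but check that activity rises with epoxide content for your peroxidase before setting a minimum. Store the carrier cold and dry.
4. Run a small triplicate coupling with fixed enzyme units per gram, pH, salt and time, alongside a retained reference batch. Accept batches within about 20% of its activity per gram.
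5. Assay after a salt and mild detergent wash, with enzyme-free carrier and no-peroxide controls, because lignin adsorbs dyes and can reduce coloured assay products.

Before changing the synthesis, test your best and worst batches side by side on one day, including a portion of each with its epoxides quenched by ethanolamine to gauge noncovalent binding. If the gap between batches disappears, tighten the coupling and assay instead, starting with fresh peroxide.

As the catalyst already does its job, I'd then pool several passing batches for the student, dose experiments by activity, and have them make one batch alongside you.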